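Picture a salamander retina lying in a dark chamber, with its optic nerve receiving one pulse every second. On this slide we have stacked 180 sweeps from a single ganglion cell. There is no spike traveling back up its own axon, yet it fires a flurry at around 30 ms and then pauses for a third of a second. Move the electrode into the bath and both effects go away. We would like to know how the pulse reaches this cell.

You may be thinking of gap junctions, but nothing here excludes nerve stimulation changing the cell's own excitability. Keep recording, add 100 µM meclofenamic acid to block the junctions, and compare the flurry and the pause separately with the firing before each pulse.

Typically the pause disappears, telling you the drug acted, while the flurry stays. The pause is therefore your better evidence of circuit feedback, and coupling alone is unlikely to explain the flurry. Intrinsic excitability may contribute, though that inference is indirect, because blockade can be partial and other inputs remain.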